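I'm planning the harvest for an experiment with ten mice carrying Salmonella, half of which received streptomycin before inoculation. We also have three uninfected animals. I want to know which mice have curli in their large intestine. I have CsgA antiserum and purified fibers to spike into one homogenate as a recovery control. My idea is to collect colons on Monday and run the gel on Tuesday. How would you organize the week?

Move the gel to Friday, because these samples need three successive acid treatments. After just one, curli from intestine may sit in the well and yield no monomer. Your spike could look fine regardless, since purified fibers may come apart more easily.

On Monday, take ceca too. Pulverize the tissue in liquid nitrogen, boil 50 mg in 500 µL of SDS sample buffer for 10 minutes, pellet at 25,000 × g for 5 minutes, and wash twice with water.

On Monday, Tuesday and Wednesday, disperse the material in 500 µL of fresh 90% formic acid under a hood, hold it at −80°C for an hour, and freeze-dry for 24 hours in an acid-rated system.

On Friday, add 50 µL of sample buffer, clarify, and promptly load 20 µL without heating. Keep the stacking gel on for transfer. Expect CsgA around 15–17 kDa, plus its dimer.

This schedule isn't optimized, so well-only staining that your uninfected controls lack calls for extra rounds. Count bacteria too, as mice without streptomycin may carry too few for detection.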